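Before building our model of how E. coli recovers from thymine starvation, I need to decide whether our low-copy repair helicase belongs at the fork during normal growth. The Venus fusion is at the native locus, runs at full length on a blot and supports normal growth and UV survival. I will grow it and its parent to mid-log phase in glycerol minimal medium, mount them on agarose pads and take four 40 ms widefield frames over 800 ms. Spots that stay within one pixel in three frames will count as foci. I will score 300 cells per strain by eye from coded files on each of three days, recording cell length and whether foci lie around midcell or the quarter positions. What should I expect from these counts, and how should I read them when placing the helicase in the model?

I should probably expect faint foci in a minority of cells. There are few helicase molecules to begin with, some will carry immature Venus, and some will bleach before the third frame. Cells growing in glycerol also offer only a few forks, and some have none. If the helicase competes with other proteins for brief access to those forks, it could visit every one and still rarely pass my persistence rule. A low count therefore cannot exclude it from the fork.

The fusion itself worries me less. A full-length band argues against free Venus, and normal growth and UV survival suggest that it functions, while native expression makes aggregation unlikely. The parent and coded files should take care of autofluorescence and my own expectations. Neither tests whether persistence means binding. For that I need to ask how often the tag passes my rule with no helicase attached. A small amount of experimental work suggests that Venus by itself can yield stable foci in nearly a third of cells, something no diffusion argument would predict. Other labs report mixed results, so my own background needs checking. Position will not rescue the reading, since midcell and quarter zones cover most of the nucleoid and catch most spots by chance.

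I will therefore image a strain making unfused Venus under the helicase's own expression signals, at comparable brightness, on each of the three days. I will also score the fusion in stationary-phase cells held in salts, confirming that they are not growing. A consistent excess over both, well beyond day-to-day variation, will justify provisionally modeling the helicase at the fork. An excess that survives without replication leaves its location unresolved. Counts matching Venus alone mean that binding was not detected, however empty the parent looks.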